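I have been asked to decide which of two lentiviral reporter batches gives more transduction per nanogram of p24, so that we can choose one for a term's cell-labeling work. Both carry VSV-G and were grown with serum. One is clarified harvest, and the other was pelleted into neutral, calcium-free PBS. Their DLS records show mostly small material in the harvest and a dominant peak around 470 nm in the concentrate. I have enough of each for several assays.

The usual approach is to filter out the large material and then assay p24, but that could remove about half the concentrate's capsid protein. Its large peak is probably vector that clustered when purification took the serum away. I would be comparing physical states as well as batches.

I will therefore establish the state first. I will titrate serum up to 10% across several dilutions of each batch, counting what the harvest already contains. With optical settings fixed and serum blanks alongside, I will follow the intensity of the large peak divided by that of the free-virus peak. More serum per virion should lower this ratio. Since serum scattering does that too, I also need test aliquots to keep their signal and p24 through a 0.2 µm filter.

Then I will assay unfiltered samples at matched serum-to-virus ratio, pH, calcium and standing time. I must keep the pH below 7.4, because medium left in air can develop different, calcium-dependent aggregates near 200 nm. Clustered vector may still be active, so size alone will not decide my choice.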